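## Fresh-frozen plant sections can fail in N-glycan imaging

In MALDI imaging of enzyme-released N-glycans, fresh-frozen soybean root nodules give no identifiable glycans, whereas formalin-fixed, paraffin-embedded (FFPE) nodules give dozens. Results differ between labs, so check this on your own tissue.

Take care whenever you plan to spray a PNGase onto plant cryosections, especially if you are borrowing a metabolite imaging routine. Cutting everything frozen can cost you both the samples and the instrument time.

Possible explanations are that glycoproteins wash away unless crosslinked, or that dehydration leaves their glycans inaccessible to the enzyme. Alternatively, a workflow designed for paraffin sections might simply need adapting for frozen ones.

## Fix and embed the tissue

This preparation is workable, though not known to beat a protocol adapted for frozen sections. Snap-freezing at harvest is fine if fixation follows.

1. Fix intact tissue in 10% formalin for 24 hours.
2. Rinse, dehydrate, clear and embed in paraffin at 60°C.
3. Cut 7 µm sections onto conductive slides, then dewax and rehydrate.
4. Steam for 30 minutes in citraconic buffer near pH 3 for antigen retrieval.

## Skip the water exchange and use PNGase H+

After retrieval, dry the slides directly in a desiccator, without the usual exchange into water. Spray PNGase H+ (variant Dj) at 105 U/mL and 25 µL/min for 15 passes. Incubate in a humid chamber for two hours at 37°C, then apply matrix and image as usual.

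This combination gives more glycan compositions than PNGase F with the water exchange, including roughly twice as many core-fucosylated ones. Skipping the exchange likely helps keep the section acidic for this enzyme, which works best near pH 2.6, but how much that step contributes by itself is unknown.

## Check your own tissue first

Other organs and species may behave differently, so do not assume that they all need paraffin, or that unfixed frozen sections will work for them.

Before committing your samples, run matched frozen and FFPE sections with the same batch of PNGase H+, and compare the number and location of on-tissue glycans. Include one FFPE slide given the water exchange to see whether that step matters in your hands.

Start with FFPE and PNGase H+ without the water exchange, and choose frozen sections only if they perform as well in your pilot.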